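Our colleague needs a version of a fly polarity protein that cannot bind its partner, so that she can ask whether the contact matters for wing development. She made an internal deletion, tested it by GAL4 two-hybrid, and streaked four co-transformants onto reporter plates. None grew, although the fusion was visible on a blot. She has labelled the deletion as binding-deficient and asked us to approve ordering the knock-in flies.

Hold the order, because the deletion may still bind, and normal wings would then be misread as showing that the contact is dispensable. Some true interactions activate reporters in only 5–20% of colonies, and four picks would miss those roughly 40–80% of the time. How often this occurs is uncertain, so she should patch 100 colonies individually, without pooling, for the deletion, the wild type and each empty-vector control. A responding fraction reproducibly above background disqualifies the deletion. If none responds while the wild type clearly does, she can report binding as not detected and proceed.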